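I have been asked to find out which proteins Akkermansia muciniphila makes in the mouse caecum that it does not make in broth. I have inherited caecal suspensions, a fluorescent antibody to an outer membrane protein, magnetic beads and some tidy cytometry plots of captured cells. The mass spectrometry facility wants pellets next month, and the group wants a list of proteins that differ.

My list is only meaningful if the peptides come from Akkermansia. Caecal bacteria may be stuck to it, and they would follow it through the column however specific the antibody is. Their shared peptides could look like increased expression. The plots cannot reassure me, since a mixed clump gives one bright event, and extra rinses will not pull it apart.

So I will bind antibody and beads, wash out any serum that would inhibit trypsin, and give the cells 15 minutes at 37 °C in 0.25% trypsin-EDTA before loading. That can shed attached cells without costing the fluorescence or capture.

I do not know whether this antigen tolerates it. I will try half a sample each way, look for target escaping into the flow-through, and cut the time if I lose yield. I also need plates and sequencing of the eluates.

Trypsin probably trims surface proteins, though its effect on these proteomes is unmeasured. My broth culture must therefore get identical treatment, and both pellets need washing in protein-free buffer.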